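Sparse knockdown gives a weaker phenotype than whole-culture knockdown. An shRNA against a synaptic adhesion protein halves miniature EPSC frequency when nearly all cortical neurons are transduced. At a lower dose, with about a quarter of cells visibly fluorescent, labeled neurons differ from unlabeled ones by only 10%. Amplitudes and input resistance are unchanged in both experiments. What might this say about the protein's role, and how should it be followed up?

My best bet is that the protein acts presynaptically. In sparse cultures, labeled and unlabeled neurons both receive mostly normal inputs, so a presynaptic defect would largely cancel out of your comparison.

There are three main possibilities:

1. The protein supports release or synapse formation from the axon. Both groups should then sit slightly below control cultures. Record pairs with the knockdown cell as sender versus receiver, measuring connection probability, evoked amplitude and paired-pulse ratio, and count boutons along labeled axons.
2. The lower dose narrows the difference in knockdown. Labeled cells may carry too few copies, or dark cells may express shRNA without visible fluorescence. Stain for the target and reporter. If the groups overlap, transduce cells at full dose, wash well, and plate them 1:3 with untreated cells.
3. The large effect requires widespread loss, through altered network activity or a shed ectodomain. Suspect this if well-depleted cells have normal inputs and outputs in mixed cultures, and vary the mixing ratio.

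Start with the staining, and compare both groups' minis with sister cultures given dose-matched control shRNA, using about 15 to 20 cells per group across at least three preparations. Before assigning a role, rescue the whole-culture phenotype with an shRNA-resistant construct, since high doses also increase off-target effects. If rescue is ambiguous, use CRISPR or a conditional knockout.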